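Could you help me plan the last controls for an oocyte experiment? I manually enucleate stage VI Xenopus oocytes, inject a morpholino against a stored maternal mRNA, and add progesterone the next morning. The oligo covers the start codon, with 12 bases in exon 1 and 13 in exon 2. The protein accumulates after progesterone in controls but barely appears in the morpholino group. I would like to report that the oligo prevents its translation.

A hasty report could mistake uneven loading or unhealthy oocytes for a specific block, so spend your effort on those controls.

In cells transcribing the gene, I would also ask for RT-PCR across the target. A junction-spanning morpholino may cause intron retention with only about 12 bases paired, and one within an internal exon may cause skipping. Both effects require pre-mRNA. You remove the nucleus before injection, and the stored message is already spliced, so neither applies. Validate it as an ordinary translation blocker.

1. Compare uninjected, control-morpholino and knockdown oocytes from the same female, all enucleated and given progesterone together.

2. Blot equal oocyte equivalents and normalise to a stable protein. Repeat with other females.

3. Confirm that an unrelated injected reporter mRNA is translated normally, which shows that protein synthesis still works.

4. Reproduce the loss with a non-overlapping morpholino in the 5′ UTR.

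If those controls hold, report that the oligo blocks translation of the maternal message, as you proposed.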